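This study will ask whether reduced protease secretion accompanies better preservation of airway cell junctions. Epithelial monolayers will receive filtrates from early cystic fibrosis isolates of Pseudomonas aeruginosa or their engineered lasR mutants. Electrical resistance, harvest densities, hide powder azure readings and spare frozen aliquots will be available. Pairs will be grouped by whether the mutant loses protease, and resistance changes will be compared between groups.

In some clinical backgrounds, a lasR mutant reads like its parent on hide despite having lost most of its activity against casein and elastin. The cause is unknown. Grouping by hide could therefore place deficient mutants in the unchanged group and distort the association with resistance.

Groups will instead be defined by casein clearing. Aliquots will be thawed once and normalized for harvest OD600 with medium. We will apply 30 µL to 6 mm disks on skim milk agar and record diameter minus 6 mm after 16 hours at 37°C. Each mutant will be compared with its parent. Parent dilutions will establish that readings respond to reduced activity, and filtrate held at 95°C for 10 minutes will provide the inactive control.

Hide values will serve as supporting data only in backgrounds where they reproduce the casein loss under our conditions. Agreement in a reference pair will not qualify other pairs. Because several enzymes clear milk, conclusions will refer to casein degradation. Any pair with reduced clearing and unchanged hide will enter the resistance analysis as having lost protease.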